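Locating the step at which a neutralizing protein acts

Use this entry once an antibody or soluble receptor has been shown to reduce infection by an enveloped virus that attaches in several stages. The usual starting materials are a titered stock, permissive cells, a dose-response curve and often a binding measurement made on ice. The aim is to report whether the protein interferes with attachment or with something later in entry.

1. Preincubate virus for two hours at 37°C with buffer, neutralizing inhibitor or inactive protein. Draw infectivity and binding samples from the same tubes to keep them comparable.
2. Measure initial tethering by binding on ice for 60–90 minutes, washing and fixing.
3. Always include a 37°C arm, because normal cold binding can conceal a roughly twofold loss of retained virus. Inoculate for 20 minutes, change to medium with matching treatment, and fix 100 minutes afterward.
4. Count particles per cell without protease stripping, since both surface and internal virus have attached. Express this relative to control as A.
5. Label capsid and envelope separately to distinguish penetration from retention. Express the envelope-free fraction of capsids relative to control as P.
6. Read reduced cold binding as impaired initial attachment, low A alone as probable loss of stable attachment, and low P as impaired penetration. Effects can coexist.
7. Compare infection with A × P, since much lower infection leaves something unexplained.

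The evidence for temperature-dependent results is slim, and degradation can mimic low A, so include an early time course.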